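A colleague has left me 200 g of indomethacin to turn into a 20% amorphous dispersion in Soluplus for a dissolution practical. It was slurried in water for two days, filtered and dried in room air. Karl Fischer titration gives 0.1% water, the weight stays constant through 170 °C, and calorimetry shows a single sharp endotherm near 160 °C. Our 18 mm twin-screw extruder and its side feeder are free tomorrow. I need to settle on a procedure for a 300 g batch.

I should blend the drug and polymer and run them together from the main throat through a conventional heated barrel.

The water slurry made me pause, since that is one way to prepare a hydrate. If a hydrate passes through a disordered state on drying, it can recrystallize in a preblend while the polymer is still stiff. That is when it pays to add it separately to a premelted, cooled, plasticized carrier, right at a kneading block. This powder, though, holds only 0.1% water, whereas even a monohydrate would hold nearly 5%. It is anhydrous, and nothing happens to it until it melts. With no dehydration to exploit, I can leave the side feeder parked.

1. I'll weigh 60 g of indomethacin and 240 g of Soluplus, allowing for any moisture in the polymer. The drug's water content is too small to need a correction.

2. I'll sieve out lumps, tumble the powders until uniform, and calibrate the main feeder with that blend.

3. I'll use our standard screw with two kneading sections, cool the throat, and ramp the barrel to about 150 °C. Indomethacin can dissolve in the softened polymer below its own melting point.

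4. I'll begin around 6 g/min and 150 rpm, watching torque, die pressure and melt temperature. I'll discard the output until those readings settle.

5. I'll cool the strand and check it between crossed polarizers, then confirm by diffraction and calorimetry. A clear yellow appearance alone won't rule out small crystals.

6. If any remain, I'll raise the mixing zones toward 160 °C or lengthen the residence time, and check drug content and degradation by chromatography.

Once it passes, I'll mill it, take a consistent sieve fraction and store it sealed with desiccant. I'll look at it under the microscope again shortly before the practical, so that I know the students are starting with amorphous material.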